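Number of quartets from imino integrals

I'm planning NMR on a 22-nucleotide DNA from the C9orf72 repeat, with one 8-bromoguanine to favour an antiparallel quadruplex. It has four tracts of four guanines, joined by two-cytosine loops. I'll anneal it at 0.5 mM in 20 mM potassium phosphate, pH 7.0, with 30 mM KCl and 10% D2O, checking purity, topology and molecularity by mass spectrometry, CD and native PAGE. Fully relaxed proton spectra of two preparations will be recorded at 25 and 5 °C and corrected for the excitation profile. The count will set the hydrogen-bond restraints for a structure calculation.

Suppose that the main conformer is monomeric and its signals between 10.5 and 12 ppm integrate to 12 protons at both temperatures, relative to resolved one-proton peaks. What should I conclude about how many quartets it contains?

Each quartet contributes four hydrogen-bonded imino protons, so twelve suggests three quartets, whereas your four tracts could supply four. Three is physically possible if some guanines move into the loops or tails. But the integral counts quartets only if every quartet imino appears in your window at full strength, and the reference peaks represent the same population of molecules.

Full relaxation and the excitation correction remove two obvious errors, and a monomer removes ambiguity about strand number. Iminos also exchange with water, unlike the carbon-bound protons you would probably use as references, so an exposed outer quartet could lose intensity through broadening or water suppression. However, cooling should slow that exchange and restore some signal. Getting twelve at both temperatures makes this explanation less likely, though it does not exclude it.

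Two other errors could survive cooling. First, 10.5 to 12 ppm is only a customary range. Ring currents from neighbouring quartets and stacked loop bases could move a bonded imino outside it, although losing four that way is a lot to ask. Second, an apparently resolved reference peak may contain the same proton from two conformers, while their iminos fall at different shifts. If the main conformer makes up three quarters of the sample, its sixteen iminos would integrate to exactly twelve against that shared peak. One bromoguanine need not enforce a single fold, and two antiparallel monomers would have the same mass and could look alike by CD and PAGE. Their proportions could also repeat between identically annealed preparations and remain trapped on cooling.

A wider window and a reference unique to one conformer would settle those points, but both assume that the missing protons give visible peaks. Is anything beside a quartet likely to be changing state? The loops are all cytosine, and two loops on the same face could form stacked cytosine pairs. Pairing makes protonation easier, so charged and neutral pairs may interconvert even at pH 7. Exchange over microseconds to milliseconds could erase the neighbouring quartet's four iminos, along with their NOEs, while its hydrogen bonds remain intact. There is no assurance that 5 °C is cold enough to stop this.

Twelve protons could therefore come from four quartets, and I would not restrain three. Since pH controls the suspected exchange, lower it stepwise to about 4.5 and recount, using the already folded sample without reannealing. Follow the aromatic peaks to make sure that the fold and conformer ratio persist. Recovery of four more protons below pH 6 would support four quartets, whose hydrogen bonds you can then assign under those conditions.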